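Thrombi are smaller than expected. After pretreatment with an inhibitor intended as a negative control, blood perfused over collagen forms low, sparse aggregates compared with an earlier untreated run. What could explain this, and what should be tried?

My best bet is a difference between the runs, since an earlier untreated sample isn't a matched control. The causes to consider, likeliest first, are these:

- The blood or coating differed. Donors vary, platelets lose activity over hours, and patchy collagen gives sparse thrombi. Use one donation within four hours, coat all channels together and check the fibres in brightfield.
- The vehicle or pretreatment did it. Keep DMSO at or below 0.1%, and match dilution, incubation time and temperature.
- The inhibitor really is active. It may have off-target effects at that dose, or its target may contribute on collagen. Recheck the dilution and try a tenfold lower concentration.

To separate them, run untreated, vehicle and inhibitor samples from one draw at the same shear, then repeat the untreated sample last. If all are poor, suspect the blood, collagen or pump. If only the last untreated run has fallen off, the blood is ageing, so rotate the order. If vehicle and inhibitor are both low, blame the solvent or handling.

If only the inhibitor is low across about three donors, treat the effect as real and choose another control, ideally an inactive analogue of your test compound. Record height as well as coverage, because normal adhesion with little upward growth suggests impaired ADP, thromboxane or integrin signalling.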